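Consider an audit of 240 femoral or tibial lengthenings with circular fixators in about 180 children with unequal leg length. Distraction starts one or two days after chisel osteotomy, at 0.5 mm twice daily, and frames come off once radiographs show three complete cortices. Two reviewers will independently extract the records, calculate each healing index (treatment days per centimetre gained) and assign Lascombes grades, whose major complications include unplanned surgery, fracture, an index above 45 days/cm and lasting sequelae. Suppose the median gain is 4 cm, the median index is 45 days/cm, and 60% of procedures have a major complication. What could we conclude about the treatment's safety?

It helps to follow one lengthening through to your final percentage. A child gaining 4 cm spends about 40 days distracting, then waits for three cortices. At 45 days/cm, the frame comes off at 180 days. If it comes off a week later, with a straight, sound leg and no other trouble, that procedure enters the same major category as one causing a fracture or permanent damage.

That would matter little if only a few unusually slow cases crossed the threshold. But your median sits exactly on it, so, barring many ties, about half the procedures qualify on the index alone. Of your 144 procedures with a major complication, roughly 120 would meet that criterion, and only about 24 must have qualified for another reason. Slow healing and clinical harm will overlap, but the combined figure loses how much. The rate of other major complications could be anywhere from about 10% to 60%.

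The division by length also matters. Consolidation time doesn't shrink in proportion to the gain, so short lengthenings tend to have higher indices even when healing is uneventful. Tibias generally heal more slowly than femurs, and waiting for radiographs or removal adds days. At 4 cm, a two-week wait adds 3.5 days/cm, enough to reclassify cases near your median.

You could conclude that 60% met the Lascombes definition and that treatment typically took about six months, which is a real burden. You couldn't conclude that 60% caused serious harm, and the figure probably overstates that substantially. Have the reviewers record each qualifying criterion, then report unplanned surgery, fracture and lasting sequelae separately, along with the major complication rate with and without the index criterion. Show the index as a continuous measure by bone and length gained. The safety judgement depends on that breakdown.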